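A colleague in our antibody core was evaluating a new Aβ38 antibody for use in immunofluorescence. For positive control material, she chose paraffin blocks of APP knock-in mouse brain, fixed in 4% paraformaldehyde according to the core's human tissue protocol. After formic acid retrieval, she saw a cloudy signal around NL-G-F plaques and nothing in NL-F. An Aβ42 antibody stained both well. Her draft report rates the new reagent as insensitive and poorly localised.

The control blocks were fixed in paraformaldehyde (PFA) and then exposed to formic acid, a combination that can give cloudy or missing Aβ38 in these mice even with a good antibody. The Aβ42 result offers little comfort, since that stain is largely unaffected. Nor does success on human tissue validate the preparation. Rapidly formed mouse plaques may be fixed too weakly to withstand the acid, although this explanation is unproven.

She should withhold her rating and remake the controls.

1. Make Bouin's fluid from 15 parts saturated aqueous picric acid, 5 parts 37% formaldehyde and 1 part glacial acetic acid. Dry picric acid is explosive. Davidson's fluid also gives solid plaques, but is established only for NL-G-F.
2. Perfuse a few mice of each line with saline. Immediately place one hemisphere in Bouin's and its partner in PFA for a day. Twenty volumes at room temperature is a reasonable start.
3. Allow one hour in each of 70%, 80% and 90% ethanol, three baths of absolute ethanol and three of xylene. Embed, and section at roughly 6 µm.
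4. Dewax and apply 98% formic acid for four minutes. Switching to citrate autoclaving is no remedy, as PFA-fixed Aβ38 stays hazy and Aβ42 is barely revealed in NL-G-F.
5. Double-label with the candidate and the Aβ42 antibody, and include an N-terminal Aβ stain to show plaque outlines.
6. Photograph both halves with the same settings. Confirm dense cores using thioflavin S on adjacent sections that have had no formic acid.

If Aβ38 sharpens or appears with Bouin's, the original preparation was misleading her. Specificity still needs its usual controls. This advice rests on qualitative observations in these two lines at 4 to 12 months, so she should pilot any other model or antigen before adopting it throughout the core.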